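# Finding the real splice junction in a gene trap

This applies when you use RNA sequencing or 5' RACE to identify the host exons joined to a splice-acceptor gene trap.

In *Anopheles stephensi*, a piggyBac AmCyan trap carrying the Drosophila C virus internal ribosome entry site (IRES) can fluoresce while splicing bypasses its designed acceptor. Expect host exons to join a cryptic acceptor 15 nucleotides before the reporter's start codon, rather than about 200 as designed, and expect very few IRES reads. This rests on a single pooled sequencing run.

Splicing there removes the IRES, so primers or read searches anchored just after the designed acceptor miss those transcripts. Why this acceptor is used is unknown. IRES folding is one possible explanation. Some transcripts may retain a working IRES, so anchor inside the reporter's coding sequence, which both forms contain.

The IRES-free version lacks the cryptic site and splices as designed, so searching for its designed junction works. Whether bypass occurs with other IRESs, with long linkers or in other species is not established. Scanning your cassette for acceptor motifs is cheap and can flag competitors, though it does not tell you which wins.

**Check one fluorescent line**

Run RT-PCR from the upstream host exon into the reporter, with a control lacking reverse transcriptase, and sequence every product. For unknown hosts, use reporter-primed RACE.

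- If only the designed junction appears, linker or IRES primers suit that line.
- If a downstream junction appears, keep primers in the reporter.
- If both appear, quantify each separately, because PCR favors shorter products.

**Identify the host exons**

For RNA sequencing, one workable method is to search both orientations for exact matches to at least the reporter's first 14 bases, after confirming that they have no genomic match. With paired 50-base reads, require this tag to point toward a mate matching at least 47 reporter bases. Read upstream until the sequence leaves the cassette, trim the retained cassette bases, and map at least 15 host bases.

Expect to resolve only about a tenth of the events in a large pool this way. These reads cannot reach the IRES construct's designed junction, so search for that separately.

For RACE, first try placing all antisense primers inside the reporter, and sequence unexpectedly short products too.

Compare junctions with host splice donors, allowing for insertions within exons, and confirm position and orientation by genomic flanking PCR. Where the IRES is removed, do not assume that translation is independent of the host reading frame.

If you cannot run the check, anchor in the reporter and determine the junction from your sequences.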